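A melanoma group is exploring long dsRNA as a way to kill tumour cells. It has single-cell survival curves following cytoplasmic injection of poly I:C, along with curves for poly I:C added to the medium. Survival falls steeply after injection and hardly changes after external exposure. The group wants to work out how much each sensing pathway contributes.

A survival curve records death, so signalling below the lethal threshold is invisible. Let E be fractional survival with endosomal stimulation alone, and P survival with PKR activation alone, each normalised to untreated cells. Independent action predicts combined survival of E × P. With E near one and P around a half, about half should survive.

However, E can be high simply because cFLIP restrains caspase 8. PKR blocks replacement of this short-lived protein, letting the same endosomal signal kill. Combined survival, C, then falls below E × P. Injection may engage both pathways, so its curve cannot stand in for P.

Therefore, measure all three at matched times in PKR knockouts expressing gyrase B–PKR. Obtain E with 5 µg/ml external poly I:C, P with 10 nM coumermycin, and C with both. Raise coumermycin to confirm that P has plateaued. The gap, E × P − C, should close without TRIF.

Finally, check that TRIF deletion and acidification blockade each reduce or delay killing after injection. This reasoning comes from HeLa, and melanoma TLR3 and cFLIP levels may differ.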